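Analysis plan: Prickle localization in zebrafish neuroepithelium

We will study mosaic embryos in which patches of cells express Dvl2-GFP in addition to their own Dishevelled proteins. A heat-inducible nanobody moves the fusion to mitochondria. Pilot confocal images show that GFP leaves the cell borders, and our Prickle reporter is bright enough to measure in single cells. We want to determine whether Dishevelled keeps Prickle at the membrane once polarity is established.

The conventional analysis compares each patch with adjacent cells at one endpoint, and it can report no difference despite substantial disruption. Suddenly trapping a tagged scaffold can disable complexes that also contain native protein. Prickle may then be released in adjacent cells too, and return to membranes within about an hour.

Our primary outcome will therefore be cytoplasmic Prickle as a function of time and distance. We will fix embryos as the shortest effective induction ends, and hourly afterward. Using a circle of constant size that excludes membranes, we will measure successive cells outward from each patch, keeping anterior and posterior sides separate. Values will be averaged per embryo and compared with cells where the profile levels off. Asymmetry will be scored separately, since returning Prickle may be unpolarized.

We will stain for native Dishevelled to see whether it also moves. Controls will comprise heat alone, nanobody without target and uninduced siblings, with confirmation by protease cleavage. The evidence for this behavior comes from fly wings, so our profiles must establish its presence, range and duration in fish.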